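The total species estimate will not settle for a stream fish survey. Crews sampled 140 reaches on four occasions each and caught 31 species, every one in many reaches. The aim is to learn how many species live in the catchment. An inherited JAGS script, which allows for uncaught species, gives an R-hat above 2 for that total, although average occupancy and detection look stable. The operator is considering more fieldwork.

Too little data is unlikely to be the cause. Check whether the script uses data augmentation with a Beta(0.001, 1) inclusion prior. In JAGS, that setup gives its worst richness R-hat when virtually every species was caught, because the inclusion indicators rarely switch. Thin surveys usually mix better, yet yield broad, often excessive totals. Restart from contrasting indicator values, examine each chain's richness trace, and judge the hyperparameters separately. More iterations may change nothing. If chains stay stuck, say so beside the estimate, even when they all sit at 31.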